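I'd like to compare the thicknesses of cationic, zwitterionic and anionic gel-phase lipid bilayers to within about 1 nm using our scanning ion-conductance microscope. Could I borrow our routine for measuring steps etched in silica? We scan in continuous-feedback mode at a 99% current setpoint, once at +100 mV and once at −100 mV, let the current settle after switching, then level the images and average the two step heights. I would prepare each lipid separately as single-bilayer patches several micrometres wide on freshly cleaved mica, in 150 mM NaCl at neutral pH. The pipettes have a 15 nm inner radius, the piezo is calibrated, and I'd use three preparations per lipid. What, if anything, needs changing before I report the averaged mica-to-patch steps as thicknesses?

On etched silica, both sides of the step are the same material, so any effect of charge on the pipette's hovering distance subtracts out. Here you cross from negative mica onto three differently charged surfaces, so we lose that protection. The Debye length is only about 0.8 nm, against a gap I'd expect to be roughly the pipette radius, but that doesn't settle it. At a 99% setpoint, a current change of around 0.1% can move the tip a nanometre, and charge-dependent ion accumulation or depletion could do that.

Averaging would rescue you only if the tip rose at one polarity by as much as it sank at the other. Symmetry doesn't promise that. Any part of the response that depends on how strongly a surface is charged, whatever the sign, survives the average, and mica and your three lipids needn't share it.

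I can't work out the size of that part from the Debye length. There's only a little experimental data to go on, but it suggests that the hovering distance is greatest near zero charge and shrinks for either sign, even in 150 mM salt. On mica, averaged steps can be several nanometres too tall for cationic or zwitterionic bilayers and too short for anionic ones. That is well beyond your tolerance, and neither replicates nor a common offset would remove it.

What made silica safe was having the same surface on both sides, so let's restore that. Prepare patches with a second bilayer stacked on the first, and report the lipid-to-lipid step, bearing in mind that it includes the water between them. Check that this step reads the same at both biases; comparing it with the averaged mica step will also reveal the error. For any lipid that won't stack, use atomic force microscopy at about 100 pN.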